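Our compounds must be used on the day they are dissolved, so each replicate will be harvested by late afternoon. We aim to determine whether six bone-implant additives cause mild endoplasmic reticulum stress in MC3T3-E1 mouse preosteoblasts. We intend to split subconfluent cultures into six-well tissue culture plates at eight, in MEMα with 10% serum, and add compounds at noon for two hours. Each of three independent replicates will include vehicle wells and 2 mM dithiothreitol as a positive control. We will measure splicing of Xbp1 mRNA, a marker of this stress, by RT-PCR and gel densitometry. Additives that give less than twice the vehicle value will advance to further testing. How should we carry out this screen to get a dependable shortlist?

Each decision rests on the spliced Xbp1 band in a treated well relative to that in a vehicle well. A ratio below two means little stress only if the vehicle cells are themselves at rest, and these will have been split just four hours before dosing.

Is two hours of exposure too short? IRE1 splices existing mRNA, so it responds within an hour, which suits a screen for acute stress. Could the gel mislead? The products differ by 26 bases and can form heteroduplexes, but a suitable gel resolves them, and treated and vehicle samples are processed alike. Neither point changes my plan.

The state of the cells troubles me more. At noon they will still be spreading and rebuilding surface proteins and matrix after detachment, while adjusting to fresh serum. These are secretory cells, and that load could transiently activate IRE1. Suppose resting splicing is 5% and an additive contributes another ten points. That gives a threefold rise and is caught. If replating lifts the baseline to 20%, the same additive gives 30%, only 1.5-fold, and advances. Those figures are illustrative, but the error runs towards passing the very compounds the screen should reject.

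Would the controls expose this? Dithiothreitol at 2 mM drives splicing close to completion, so it could still give a fourfold rise over that raised baseline and appear reassuring. Three replicates on the same timetable would simply repeat the bias. However, the same-day restriction applies only to the compounds, so nothing requires plating that morning.

I would seed the cells about two days ahead, at a density that leaves them subconfluent, then add freshly dissolved compounds at noon without changing the medium and harvest at two. I would also include a low dithiothreitol dose, titrated to give mild splicing, and require it to exceed twice vehicle. I cannot be sure replating would raise the baseline enough to matter, but the risk is credible and cheap to remove.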